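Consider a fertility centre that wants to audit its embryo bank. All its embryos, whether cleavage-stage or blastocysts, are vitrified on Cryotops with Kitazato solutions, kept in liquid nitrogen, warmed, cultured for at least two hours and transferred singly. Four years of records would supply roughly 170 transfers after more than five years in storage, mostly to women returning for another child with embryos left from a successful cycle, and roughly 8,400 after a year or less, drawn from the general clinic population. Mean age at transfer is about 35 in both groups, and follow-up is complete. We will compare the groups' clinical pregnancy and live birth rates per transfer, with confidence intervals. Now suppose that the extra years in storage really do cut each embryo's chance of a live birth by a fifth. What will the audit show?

Let's start with what we would see if the groups were otherwise alike. Taking an illustrative live birth rate of 40% after short storage, losing a fifth gives 32%. With 170 transfers, the 95% interval is roughly seven points either way, so we would detect that eight-point gap only a little more than half the time.

Now let's ask who is in each group. Both are about 35 at transfer, but the long-storage embryos came from eggs collected at about 30 or younger, against 34 or 35 for the others. Embryo potential depends mainly on egg age, so equal age at transfer conceals an advantage. Most of these women have also had a child from the same batch, which selects for good embryos and a receptive uterus. Our comparison group includes women who fail repeatedly and contribute several transfers each. Against that, the returning women probably used their best-graded embryo first, but this is likely to offset only part of their advantage.

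How large must that advantage be to hide the damage? Since 1.25 times 0.8 equals one, we need a relative advantage of 25%, or an undamaged rate of 50% against 40%. Five years of egg age plus proven success could readily supply about that much. If we roughly allow 46–54% without damage, we would observe 37–43% with it.

So we will most likely see similar live birth rates, and similar clinical pregnancy rates, with intervals spanning no difference. The audit would look reassuring despite a real loss of a fifth. We should instead compare women returning after a birth from the same batch across different storage times, matching on age at egg collection, embryo stage, grade and transfer order. Even then, 170 transfers may leave a loss of this size unresolved.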